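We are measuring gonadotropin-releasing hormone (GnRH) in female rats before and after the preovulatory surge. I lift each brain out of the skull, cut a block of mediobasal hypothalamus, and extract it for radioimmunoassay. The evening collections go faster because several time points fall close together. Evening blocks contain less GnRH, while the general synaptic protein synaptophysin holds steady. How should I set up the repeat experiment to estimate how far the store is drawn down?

Much of that GnRH lies in the median eminence, which can tear off with the pituitary stalk, especially during hurried removal. Your evening decline could be tissue left in the skull. Synaptophysin occurs throughout the block, so it cannot reveal this. Only a marker sharing GnRH's location could.

Inspect every block under magnification before extraction, keep those with a complete median eminence regardless of assay value, and count rejections at each time. Estimate depletion as 1 − (after / before) from these alone. Blocks of unknown completeness cannot support a percentage.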